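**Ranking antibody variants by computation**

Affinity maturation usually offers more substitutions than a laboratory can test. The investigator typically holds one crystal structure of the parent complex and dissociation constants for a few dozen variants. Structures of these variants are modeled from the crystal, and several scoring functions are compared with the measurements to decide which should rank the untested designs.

Benchmark every score on structures from at least two builders, including Rosetta. Holding template and minimization constant, generate about twenty models per variant with each, and correlate mean scores with ΔG = RT ln Kd. Adopt builder and score together, after validation on reserved variants.

A single builder can hide as much as half of a score's attainable correlation. Neither a close template nor careful cleanup ensures against this, since side-chain repair cannot move a backbone and averaging cannot cancel shared error. How widely the effect holds is uncertain, so measure it for each system.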